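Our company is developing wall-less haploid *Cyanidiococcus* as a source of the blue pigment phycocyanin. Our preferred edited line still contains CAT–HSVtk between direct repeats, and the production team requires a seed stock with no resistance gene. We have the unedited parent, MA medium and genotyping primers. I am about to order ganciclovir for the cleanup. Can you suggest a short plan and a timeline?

Order 5-fluoro-2′-deoxyuridine (floxuridine) instead. Ganciclovir suits *Galdieria*, but your cassette-bearing cells would go on multiplying in it and bury the few that have lost the gene.

Add floxuridine at 10 µg/mL to chloramphenicol-free MA, and culture your line and its parent with and without it. Within a week it should kill most of your line and spare the parent. Test neighboring doses too, as this one comes from a single background. Hold the dying culture for regrowth around day 21, then bank a chloramphenicol-sensitive clone with PCR-confirmed excision.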